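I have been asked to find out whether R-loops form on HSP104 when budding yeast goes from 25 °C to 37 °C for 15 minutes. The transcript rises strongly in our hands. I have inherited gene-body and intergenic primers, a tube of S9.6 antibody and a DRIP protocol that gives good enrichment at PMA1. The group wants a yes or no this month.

Could I believe a no from DRIP? It sees only hybrids that last through extraction and digestion, and freshly induced ones can be missed, probably because they fall apart. PMA1 cannot vouch for HSP104. I should crosslink living cells and pull down tagged RNase H1, which is R-ChIP.

I need a tet-off FLAG-RNase H1 strain and an empty-vector strain, both taken off doxycycline 16 hours ahead, each with shifted and unshifted flasks. The step I must get right is fixing before pelleting, with 1% formaldehyde for 10 minutes at culture temperature. Then I quench with 0.27 M glycine, bead-beat, sonicate, save 2% as input and capture on anti-FLAG agarose. After washing and reversing crosslinks, qPCR gives percent input as about 2 × 2^(Ct_input − Ct_IP).

I will want HSP104 to rise with heat and exceed both the heated empty vector and the intergenic site. I won't normalize to PMA1, which heat may repress. Occupancy is indirect, and evidence for the advantage over DRIP is thin, so I will run both assays.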